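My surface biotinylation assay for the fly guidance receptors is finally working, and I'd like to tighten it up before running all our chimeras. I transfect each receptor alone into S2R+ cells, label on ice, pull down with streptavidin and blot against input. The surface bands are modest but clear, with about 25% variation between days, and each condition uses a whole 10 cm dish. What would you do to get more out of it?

Your assay sounds healthy, and 25% between days is normal for this method. I'd concentrate on normalization and using fewer cells.

1. Run wild type on every blot and express each chimera's surface/input ratio relative to it, which cancels much of the daily variation. Use fluorescent detection in the linear range and three or four independent transfections.

2. Try six-well plates, which need about a sixth of the cells. Lyse each well in 200 µl, save 5% as input, and use 20 to 30 µl of bead slurry. Elute in 30 µl of reducing sample buffer and load it all.

3. Label with 0.5 mg/ml sulfo-NHS-SS-biotin for 30 minutes on ice, dissolving it just before use, then quench with 100 mM glycine. The cleavable linker allows efficient elution with 50 mM DTT.

4. Fix the seeding density and harvest time, and coat with concanavalin A if cells lift during washes.

5. Check the unbound fraction once with fresh beads to confirm complete capture. Keep a no-biotin control and probe for tubulin to catch leaky cells.

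Run one pilot beside your current protocol, moving to 6 cm dishes if the bands are too faint, then freeze the method. If your constructs share an extracellular tag, live-cell flow cytometry would rank a large panel faster.

If the panel includes Robo3, run its wild type and chimeras with and without RPTP69d, which binds Robo3 and raises its surface level. Swapping the fibronectin type III domains can abolish that response, which you would miss with the receptor alone.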